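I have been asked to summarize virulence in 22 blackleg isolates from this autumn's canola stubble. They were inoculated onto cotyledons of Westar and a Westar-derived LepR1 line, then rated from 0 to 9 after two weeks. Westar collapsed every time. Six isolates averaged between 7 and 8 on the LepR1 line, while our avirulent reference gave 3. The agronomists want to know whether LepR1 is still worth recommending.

I can't call those six virulent yet. A Westar background can weaken LepR1 enough that avirulent isolates reach 7 or 8. The effect differs among isolates, so my one good control doesn't exclude it. I'll retest them on Topas-LepR1, which expresses the gene strongly, alongside plain Topas, several avirulent references and a virulent one. Provided the references behave and Topas exceeds 8 at 14 days, about 2–5 on Topas-LepR1 means avirulent, and disease approaching that on Topas means virulent. Meanwhile, I'll report them as undetermined and won't advise dropping LepR1.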